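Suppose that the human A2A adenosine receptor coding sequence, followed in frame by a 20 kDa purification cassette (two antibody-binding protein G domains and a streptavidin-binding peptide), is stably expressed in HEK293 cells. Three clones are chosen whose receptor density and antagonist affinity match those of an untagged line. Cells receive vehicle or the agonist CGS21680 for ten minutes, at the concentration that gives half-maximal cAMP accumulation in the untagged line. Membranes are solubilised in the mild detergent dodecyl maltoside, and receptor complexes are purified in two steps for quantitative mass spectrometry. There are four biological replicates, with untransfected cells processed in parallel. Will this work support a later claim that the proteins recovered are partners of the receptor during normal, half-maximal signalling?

Because the cassette follows the coding sequence, it sits on the receptor's cytoplasmic tail. In A2A that tail is about 120 residues long and binds several proteins involved in trafficking and signalling. We are adding something larger than the tail itself, on the side of the membrane where Gs, kinases and arrestins must approach. It may be tolerated, but we need to ask whether the clone selection would tell us.

Matching density shows that similar numbers of receptors can bind ligand, and matching antagonist affinity shows that the outward-facing pocket is folded. Neither requires coupling to Gs, so a receptor that signals poorly could pass both tests. The agonist dose is also borrowed from the untagged line, where it reflects coupling efficiency and amplification as well as binding. If the tag shifted potency tenfold, a simple saturation curve would put our response at one part in eleven, about 9% of maximum instead of 50%. The maximum itself could also fall, and nothing in the mass spectrometry would alert us.

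Detergent and two purification steps will lose weak partners, but that mainly shortens the list without invalidating what remains. Proteins that stick to the resins should be identified by the untransfected cells, and four replicates with a vehicle comparison are reasonable for detecting substantial changes. None of those controls, however, tells us what signalling state the tagged receptor was in.

As it stands, the work would support a claim about proteins that copurify with tagged A2A, but not about normal, half-maximal signalling. I am sure of that gap, though impairment by the tag is only a risk. Before purifying, we should measure full CGS21680 concentration–response curves for cAMP in all three clones beside the untagged line, using the same ten-minute exposure, and compare basal level, potency and maximum. If they match, we can proceed. If they differ, we should move the tag and retest, since adjusting the dose would not restore normal coupling.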